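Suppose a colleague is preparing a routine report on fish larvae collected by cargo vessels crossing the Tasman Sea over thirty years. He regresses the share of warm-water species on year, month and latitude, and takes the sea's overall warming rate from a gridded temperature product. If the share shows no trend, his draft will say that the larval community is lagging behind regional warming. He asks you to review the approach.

A quick verdict of "lagging" could fault the larvae for failing to follow warming that never appeared where they were caught. The draft takes temperature from the whole sea and biology from the ship tracks, and assumes that the two share a trend.

In long plankton records from the open North Atlantic, that assumption fails. Sampled locations there can hold steady or cool while their province warms, with latitude and month already in the model. Whether the Tasman routes behave this way is an open question, so he should presume neither outcome.

The addition is cheap. From his monthly 1° product, he should extract the cell-months with larval samples and, separately, all cell-months in the region. Both get the regression temperature = month effect + a × (latitude − mean latitude) + b × (year − start year), with Normal errors. What matters is how the two values of b and their 95% intervals compare.

I would return the draft for those two fits. With matching slopes he can keep the regional rate. With differing slopes he should remove "lagging behind regional warming" and state that the warm-water share was unchanged in the samples.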